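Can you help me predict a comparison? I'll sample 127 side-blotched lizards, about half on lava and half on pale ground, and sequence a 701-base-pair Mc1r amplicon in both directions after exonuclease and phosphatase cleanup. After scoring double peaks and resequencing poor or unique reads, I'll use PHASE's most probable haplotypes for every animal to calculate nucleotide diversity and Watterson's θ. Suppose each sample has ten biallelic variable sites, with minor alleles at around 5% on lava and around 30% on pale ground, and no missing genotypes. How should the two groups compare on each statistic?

The two statistics use different features of the data. Watterson's θ depends on the number of variable sites and the number of chromosomes sampled, whereas nucleotide diversity, π, also depends on how common the variants are.

PHASE could join variants incorrectly in animals heterozygous at several sites, particularly where alleles are rare. However, a phasing error only moves an allele between an animal's two chromosomes. It changes neither the allele count at any site nor the number of variable sites. Since π is the sum of average pairwise differences at individual sites, the effect on both statistics is exactly zero, and with no missing genotypes there is nothing to impute. Phase would matter for haplotype diversity, networks or linkage disequilibrium.

Each group contains about 127 chromosomes, for which the harmonic correction in Watterson's estimator is about 5.4. Ten variable sites therefore give θ of about 1.85 per amplicon in either habitat. For π, each site contributes approximately 2p(1 − p), which is 0.095 at a frequency of 5% and 0.42 at 30%. Across ten sites, that gives about 0.95 and 4.2 differences between a typical pair of sequences.

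Watterson's θ should thus be essentially equal in the two groups, at about 0.0026 per base. Nucleotide diversity should be roughly 0.0014 per base on lava and 0.0060 on pale ground, making it about 4.4 times as high on pale ground.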